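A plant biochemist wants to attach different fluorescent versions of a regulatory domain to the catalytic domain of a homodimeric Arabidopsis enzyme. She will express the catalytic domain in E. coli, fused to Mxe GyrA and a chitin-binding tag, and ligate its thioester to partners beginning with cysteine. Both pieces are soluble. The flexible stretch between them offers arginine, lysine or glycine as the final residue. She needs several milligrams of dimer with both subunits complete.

**Question 1. Which ending should she try first, and why?**

She should choose glycine and clone another junction as a reserve. Cleavage tables point toward arginine or lysine, but they do not predict final yield, which is the amount expressed multiplied by the fractions surviving to harvest, undergoing thiolysis and ligating. At 25–37 °C, those residues and glutamine can cost nearly half the fusion through hydrolysis in the bacteria. The released fragment cannot ligate. Glycine tends to cost under a tenth while still supplying plenty of thioester.

**Question 2. How can she confirm that choice and prepare the thioester?**

Confirmation matters because support is limited and laboratories have had differing outcomes. The advice also does not cover other inteins or folded junctions.

She should express a small batch for about six hours at 25 °C and run a gel without thiols. After dividing each band's intensity by its protein's mass, she calculates the fraction lost as intein divided by the sum of intein and fusion. A large loss calls for another junction or growth at 18 °C. Cooling reduces expression, so intact fusion per liter is the fair comparison.

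Next she loads chitin without thiols and incubates it with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. She examines the beads for leftover fusion and confirms a product 124 Da heavier than the free acid.

**Question 3. What must she check before scaling up?**

The partner needs an exposed cysteine. Protease cleavage is worth considering, since Ssp DnaB fusions can split extensively during expression. She should test ligation as near 1 mM as solubility permits. Complete dimer is roughly the efficiency squared, so joining half the chains gives a quarter.

Unreacted pieces can be recovered for another round. If ligation remains poor, in vitro split-intein trans-splicing is an alternative, although it alters several linker residues. Finally, she should assay the assembled enzyme's activity.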